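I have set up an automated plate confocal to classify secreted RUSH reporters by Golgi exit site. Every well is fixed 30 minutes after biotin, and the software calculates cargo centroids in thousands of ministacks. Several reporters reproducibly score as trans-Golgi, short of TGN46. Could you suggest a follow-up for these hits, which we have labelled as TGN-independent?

Those hits may already be mostly in the TGN, with newly arriving cis cargo dragging their centroids backwards. Thousands of stacks only make that average more precise. Repeat the plates at 60 minutes or later, once the ER has cleared, and see which hits reach TGN46. Resolve the 30-minute distribution by immuno-electron microscopy, and blot furin-site versions to see whether only cleaved protein is secreted, as expected after TGN transit. Experience varies across labs, so check that all three results agree before labelling any reporter.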